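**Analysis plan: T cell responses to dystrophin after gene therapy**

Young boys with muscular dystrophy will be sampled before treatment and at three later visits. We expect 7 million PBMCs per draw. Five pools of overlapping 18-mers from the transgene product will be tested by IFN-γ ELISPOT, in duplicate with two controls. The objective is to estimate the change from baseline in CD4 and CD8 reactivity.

Seven million cells provide the required 14 wells per subset only if both assays draw on the whole sample. Dividing it for reciprocal depletions would leave seven each.

**Measurements.** We will therefore make one anti-CD8 Dynabead separation and distribute each fraction, in 1.4 ml, across 14 wells for 24 hours. CD8 endpoints will come from cells left on the beads without added presenting cells, which should approximate CD4-depleted PBMCs. CD4 endpoints will come from uncaptured cells, because positive selection risks a roughly threefold undercount.

**Concentrations.** Each peptide will be at 3.3 µg/ml in CD8 wells and 0.33 µg/ml in CD4 wells. A uniformly low dose could conceal CD8 reactivity, and a uniformly high one could leave only a third of the CD4 spots.

**Qualification.** Because supporting evidence is sparse, especially for the CD4 losses, adult responders to viral 18-mers will be used to check doses with matched DMSO, CD8 depletion above 95%, and agreement with CD4-depleted PBMCs.

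**Reporting.** We will calculate changes in background-subtracted spots per 500,000 starting PBMCs. Borderline CD8 results will be flagged, as sensitivity near the detection limit is unconfirmed.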